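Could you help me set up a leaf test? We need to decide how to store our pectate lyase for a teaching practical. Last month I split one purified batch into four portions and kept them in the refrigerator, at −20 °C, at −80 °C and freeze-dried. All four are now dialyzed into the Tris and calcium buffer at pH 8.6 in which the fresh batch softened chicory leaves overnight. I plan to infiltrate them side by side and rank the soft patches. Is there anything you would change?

How far a pectate lyase softens a leaf depends on how well the surrounding pH suits it. Different lyases can have optima several units apart, and comparing those fairly means profiling them and giving each its preferred buffer. Your four samples, however, are one protein from one batch, in a buffer where you know it works. The pH favors none of them, so go ahead with your design.

1. Spin the samples and measure soluble protein, noting any loss to precipitation, since that is also a cost of storage.
2. Adjust them all to 0.3 mg/mL with equal calcium.
3. Infiltrate equal volumes into several chicory leaves, shuffling the positions. Add a spot of the used dialysis buffer and a spot of inactivated enzyme to each leaf.
4. Have someone who cannot see the labels assess softness after about five hours and on each following day. Log dry browning separately.
5. If every sample turns its patch to pulp, repeat at lower concentrations.

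You can read consistent differences as effects of storage and choose the condition that preserves the most activity.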